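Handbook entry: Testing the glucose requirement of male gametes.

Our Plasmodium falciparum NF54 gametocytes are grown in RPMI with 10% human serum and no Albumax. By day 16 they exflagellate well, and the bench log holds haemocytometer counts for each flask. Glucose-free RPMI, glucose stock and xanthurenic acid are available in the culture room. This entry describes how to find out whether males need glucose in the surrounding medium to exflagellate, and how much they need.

Keep about 0.1% human serum in every test wash and activation medium. Omitting serum makes exflagellation erratic even with plentiful glucose, which leaves you without a dependable positive control.

1. Add 10 µL serum per 10 mL buffered, glucose-free RPMI. Split this and give one half 2 g/L glucose (11.1 mM), so that only glucose differs.

2. Estimate background glucose as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium left after each of n washes. Serum containing 5 mM glucose contributes 5 µM at 0.1%, far below the half-maximal requirement of about 100 µM. Our usual 10% contributes 500 µM and hides the requirement, since the response saturates near 300 µM.

3. Wash mature gametocytes three times at 37°C in their assigned medium. Keep washes short and equally timed, because ATP drops substantially within about 20 minutes without glucose.

4. Activate at room temperature in that same medium with 100 µM xanthurenic acid.

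5. Count exflagellation centres at 20 minutes. Ignore rounding, which starved males still manage. Divide by the count for the same culture with glucose and 10% serum to allow for differences between flasks.

6. Calibrate the serum from 10% through 0.1% to zero, with and without glucose. Use at least three independent cultures, because one cannot expose inconsistency. Adopt a level that reliably matches the control with glucose and gives no centres without it.

7. At that level, titrate glucose from 0 to 0.1 g/L and fit a four-parameter curve. Check that background lies well below the rise. Restore glucose to one starved sample at activation to check for washing damage.

These figures rest on limited work in one strain, and the helpful serum component is unknown. Recalibrate for another pool, strain, species or Albumax-containing medium. Do not assume that 0.1% supports prolonged culture or gamete fertility.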